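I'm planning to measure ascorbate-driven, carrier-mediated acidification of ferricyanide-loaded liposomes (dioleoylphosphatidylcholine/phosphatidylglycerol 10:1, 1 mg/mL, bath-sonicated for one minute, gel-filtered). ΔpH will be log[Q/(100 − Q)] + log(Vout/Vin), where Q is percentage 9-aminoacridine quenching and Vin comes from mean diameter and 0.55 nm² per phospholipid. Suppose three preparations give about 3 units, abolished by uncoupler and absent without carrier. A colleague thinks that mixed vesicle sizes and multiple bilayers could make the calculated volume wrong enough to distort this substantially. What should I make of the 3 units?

The obvious reading is that the carrier generates a large pH gradient, acidic inside. Its dependence on carrier and its collapse with uncoupler support that regardless of the volume you assume.

Your colleague is right that a brief bath sonication will leave mixed sizes and some multilamellar vesicles. However, volume enters the calculation as a logarithm. A twofold error moves ΔpH by 0.3 units, a threefold error by about 0.5, and it takes a tenfold error to move it by a whole unit.

As a rough illustration, 1 mg/mL of lipid as single-walled 100 nm vesicles encloses about 3 µL per mL, making the volume term about 2.5. If the vesicles actually averaged two or three bilayers, the true volume would be roughly two to three times smaller, and you would have underestimated the gradient by 0.3–0.5 units. A broad size distribution pushes the other way if you use a number-average diameter, because the larger vesicles hold a disproportionate share of the volume. To reduce 3 units to 2, the vesicles would have to enclose ten times more than you calculated, which is unlikely with a reasonable measured diameter.

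The reading therefore holds. You have a substantial, carrier-dependent acidification, and the volume assumptions plausibly contribute a few tenths to half a unit of uncertainty. Report it as a 9-aminoacridine estimate of about 3 units, with the assumed geometry stated.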